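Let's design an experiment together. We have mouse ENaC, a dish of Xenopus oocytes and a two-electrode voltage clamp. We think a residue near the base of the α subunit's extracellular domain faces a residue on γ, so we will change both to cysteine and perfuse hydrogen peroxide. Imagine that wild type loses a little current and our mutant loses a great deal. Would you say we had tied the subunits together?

You couldn't say so yet. In this channel, in these cells, just one engineered cysteine can make peroxide substantially more inhibitory. The αE557C mutant does exactly that, with no engineered partner, and DTT does not bring its current back. One possible reason is that peroxide takes the thiol to a sulfinic or sulfonic acid, which DTT cannot reduce. Whatever the chemistry, wild type lacks that cysteine, so it cannot warn you.

The most important decision, then, is what you inject. You need four constructs: wild type, the α mutant alone, the γ mutant alone and the double. Clamp each at −100 mV and wait for a steady baseline. Give 0.045% peroxide for three minutes, wash for one, and give fresh 10 mM DTT for two. Finish every recording with 10 µM amiloride, and subtract the remaining current to get the amiloride-sensitive part. Divide that current after each treatment by its value before, and compare the ratios across constructs.

Look at the singles first. Several ENaC cysteine mutants show no excess inhibition, and if both of ours behave that way, we keep peroxide. But if either loses more than wild type and stays down in DTT, we change reagent.

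Take fresh oocytes, again with all four constructs. Start with 1 µM copper sulfate for forty seconds, wash, give 10 mM DTT for one minute, and finish with amiloride. At an affected ENaC pair, this pulse spares the controls while reversibly removing about half of the double mutant's current. For our new pair, we want an effect that needs both cysteines, stays through the wash and reverses in DTT. Anything less sends us to another dose, reagent or pair.

Copper may link only some channels, or form a metal bridge that DTT also removes, so the loss need not equal a disulfide's full effect. When our pair meets those three conditions, we report its inhibition as the effect of copper-induced linking.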